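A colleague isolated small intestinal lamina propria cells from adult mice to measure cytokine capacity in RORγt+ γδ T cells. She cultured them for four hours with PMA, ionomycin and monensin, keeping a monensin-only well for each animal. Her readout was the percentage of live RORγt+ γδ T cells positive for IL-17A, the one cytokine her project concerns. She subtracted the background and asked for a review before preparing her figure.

Her procedure is sound. These gut cells need extra preparation when the question is whether they can make IFN-γ, because PMA/ionomycin reveals almost none unless they are primed first, preferably with IL-23. She is measuring only IL-17A, which they produce readily after ordinary restimulation, so that concern does not apply. Her monensin-only wells supply the appropriate background, and her denominator matches her question. She should prepare the figure from the values she has, labeling them as IL-17A+ frequencies after four hours of PMA/ionomycin.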